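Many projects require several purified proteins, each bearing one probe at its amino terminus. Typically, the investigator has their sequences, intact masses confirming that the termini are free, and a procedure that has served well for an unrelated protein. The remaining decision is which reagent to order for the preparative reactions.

Make that decision separately for each protein, by a small screen. Yield, attachment site and conjugate lifetime all vary with the protein–reagent pair. Even 2-pyridinecarboxaldehydes (2-PCAs), which are sensible first candidates, can remain bound at positions that are neither terminal nor lysine. The evidence comes from few proteins, so only testing will show whether yours is affected.

Compare two 2-PCAs, a triazolecarbaldehyde and an oxazoline, remembering that the last also attacks lysines. Incubate 50 µM protein with 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Collect intact mass spectra before and after a 24-hour dialysis at 4 °C. Single-label yield is the singly modified intensity divided by that of all forms, unmodified protein included.

Where multiple additions survive dialysis, the single addition may also be misplaced. Locate it by digestion and tandem mass spectrometry, or discard that reagent. Next, monitor the remaining candidates for up to a week at storage and working temperatures, dialyzing throughout. Select the one retaining the most correctly sited single label when needed, and confirm with the real probe.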